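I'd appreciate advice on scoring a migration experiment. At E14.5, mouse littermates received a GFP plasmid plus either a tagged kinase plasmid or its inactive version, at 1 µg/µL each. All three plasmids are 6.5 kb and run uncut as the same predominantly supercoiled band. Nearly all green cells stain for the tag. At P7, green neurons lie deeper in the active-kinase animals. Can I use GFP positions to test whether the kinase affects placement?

Measure each green soma's distance from the pia, average per animal, and compare active with inactive kinase at matched cortical locations, accounting for litter and keeping pulse settings constant.

A reporter can mislead when it is smaller or more supercoiled than its partner. It then appears to penetrate farther, additionally labeling earlier-born, deeper neurons while the slower plasmid favors later-born, superficial ones. Your plasmids share length and supercoiling, so that cause is absent, as your staining supports. Use GFP as planned, and interpret a consistent shift as an effect of kinase activity.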